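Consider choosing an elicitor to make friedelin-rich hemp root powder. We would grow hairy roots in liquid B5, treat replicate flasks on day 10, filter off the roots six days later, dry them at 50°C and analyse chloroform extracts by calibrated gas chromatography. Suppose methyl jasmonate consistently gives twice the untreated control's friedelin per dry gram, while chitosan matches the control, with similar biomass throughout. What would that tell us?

It would tell us that methyl jasmonate is the better elicitor for our purpose, giving powder with twice the friedelin content, while chitosan offers no gain at the dose and harvest time tested. Because biomass is similar, we would also recover about twice as much friedelin in the roots from each flask, so the enrichment is not simply a result of poorer growth.

We might wonder whether some friedelin escapes into the medium that we discard. For that to conceal a response to chitosan, the roots would have to export about as much as they retain, which is unlikely for a triterpene so poorly soluble in water. More decisively, our product is the dried root. Anything released into the medium would be absent from the powder too, so tissue content is exactly the quantity we need to compare.

With a consistent difference across replicate flasks and the same drying, extraction and calibrated analysis throughout, we would choose methyl jasmonate, add it on day 10 and harvest six days later.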